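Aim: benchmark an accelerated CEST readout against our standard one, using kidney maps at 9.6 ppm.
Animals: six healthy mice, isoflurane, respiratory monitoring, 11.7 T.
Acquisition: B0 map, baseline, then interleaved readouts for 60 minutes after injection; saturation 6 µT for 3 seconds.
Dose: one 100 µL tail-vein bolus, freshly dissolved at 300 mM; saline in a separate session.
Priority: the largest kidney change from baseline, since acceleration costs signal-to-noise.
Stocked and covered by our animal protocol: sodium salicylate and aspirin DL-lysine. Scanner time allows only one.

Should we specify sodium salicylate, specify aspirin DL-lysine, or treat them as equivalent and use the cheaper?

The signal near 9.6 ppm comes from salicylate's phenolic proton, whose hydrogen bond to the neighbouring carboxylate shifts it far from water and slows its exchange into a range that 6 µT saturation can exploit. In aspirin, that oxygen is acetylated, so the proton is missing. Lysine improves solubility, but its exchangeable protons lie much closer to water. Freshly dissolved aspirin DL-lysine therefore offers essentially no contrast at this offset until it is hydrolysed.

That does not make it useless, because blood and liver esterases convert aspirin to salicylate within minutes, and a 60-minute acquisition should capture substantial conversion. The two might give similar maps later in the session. That assumes, though, that the same fraction of each 30 µmol dose ends up in the kidney. Aspirin and salicylate differ in how they bind plasma proteins and enter tissues, and with conversion so quick, distribution could matter more than the lag. I can question the assumption, but I cannot rank the agents by argument.

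What has been found experimentally is that aspirin DL-lysine can produce faster-rising and considerably stronger kidney contrast in mice than the same molar dose of sodium salicylate. Support for this is limited, and the cause is unsettled, with aspirin's weaker binding to albumin only a possibility. The same evidence suggests that the signal starts faint and peaks after roughly 30 to 40 minutes, which the planned hour covers.

Since kidney contrast is the priority, I would specify aspirin DL-lysine, 100 µL of fresh 300 mM solution, about 98 mg/mL. I would inspect the first animal's full time course and its recovery from this high dose before scanning the other five. That checks that the agent is adequate here, although proving it superior would take a direct comparison.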